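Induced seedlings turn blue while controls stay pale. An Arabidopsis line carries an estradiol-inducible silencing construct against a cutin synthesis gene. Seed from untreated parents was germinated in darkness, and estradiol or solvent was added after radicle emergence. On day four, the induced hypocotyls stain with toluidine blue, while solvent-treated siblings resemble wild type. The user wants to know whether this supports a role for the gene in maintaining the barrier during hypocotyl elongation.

Yes, subject to the usual controls. Blue seedlings are ambiguous when they are offered as evidence of a fault in seed development, because the leak may have opened later. That claim calls for staining expanded, immature embryos. In this experiment, silencing was induced only after germination, and the claim concerns the growing hypocotyl. Seedlings are the appropriate material, and no dissection is needed.

Confirm the result with induced and solvent-treated plates grown side by side. Include wild type on estradiol to rule out an effect of the inducer, and check that the target transcript falls. After four days of darkness, cover the seedlings for one minute with 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20. Wash gently, photograph them, and record how many hypocotyls stain and over what length. Exclude any that were crushed.

If uptake rises only with silencing, ideally in independent lines, conclude that the gene is needed for a normal barrier to this dye during seedling growth.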